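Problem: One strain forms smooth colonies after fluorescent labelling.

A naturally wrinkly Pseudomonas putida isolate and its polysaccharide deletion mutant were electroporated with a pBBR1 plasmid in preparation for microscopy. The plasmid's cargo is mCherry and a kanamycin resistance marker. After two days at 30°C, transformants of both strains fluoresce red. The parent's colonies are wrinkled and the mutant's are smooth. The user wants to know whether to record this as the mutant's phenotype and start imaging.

The plasmid carries only a fluorescent label and a resistance marker, so the wrinkling comes from the isolate's own genes. Record the mutant as smooth and keep these transformants.

Delivery becomes a concern when wrinkling depends on a pBBR1 plasmid carrying the diguanylate cyclase gene rup4959. One laboratory reported that electroporation rearranged such plasmids, whereas conjugation did not. A clone could then stay resistant while losing cyclase activity and be mistaken for a matrix mutant, which is why those constructs are moved by triparental mating. Here the plasmid has no cyclase to lose, and the red signal shows that it is doing its job. Curing the strains and introducing it by mating would add nothing useful.

Proceed in the ordinary way:

1. Restreak a few transformants of each strain on kanamycin and freeze stocks.
2. Photograph parent and mutant at the same age on the same batch of agar, then begin microscopy.
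3. Complement the deletion before stating that the gene is required for wrinkling, as you would for any mutant.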